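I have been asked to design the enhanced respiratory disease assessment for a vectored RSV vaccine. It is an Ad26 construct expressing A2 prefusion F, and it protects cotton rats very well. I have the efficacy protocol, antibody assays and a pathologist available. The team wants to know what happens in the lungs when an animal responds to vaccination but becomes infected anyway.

I should combine a subgroup B challenge with barely sufficient vaccination. That means the usual 10⁵ pfu, using B Wash 18537, after 2×10⁵ to 6×10⁵ vector particles, with most rats near the bottom of that range. Staying with A2 would leave almost all responders protected, even with ten times the inoculum, and the extra material tends to inflame control lungs too. Switching strains alone won't do, since higher vaccine doses cross-protect. I'll check our lot in two- to threefold steps, looking for about three quarters of the rats to seroconvert.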